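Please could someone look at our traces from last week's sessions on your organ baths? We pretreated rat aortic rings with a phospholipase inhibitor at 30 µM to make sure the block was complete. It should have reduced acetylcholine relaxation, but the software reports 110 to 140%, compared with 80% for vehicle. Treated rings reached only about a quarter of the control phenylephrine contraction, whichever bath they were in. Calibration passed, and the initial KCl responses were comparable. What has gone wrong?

Most likely, the inhibitor suppressed precontraction, inflating your percentages. Phenylephrine signals through phospholipase C, and 30 µM also risks off-target effects. With only a quarter of the tone, a small fall below baseline reads as over 100%.

1. Replot in mN, checking that 100% means return to the pre-phenylephrine baseline. Look for drift or lost resting tone during pretreatment.
2. Titrate the inhibitor down, trying 1, 3 and 10 µM.
3. Match precontraction by lowering phenylephrine in controls or trying U46619, which may also be inhibited.
4. Include a time control and sodium nitroprusside, and repeat KCl with inhibitor present. Reduced KCl contraction suggests nonspecific depression.

If tone remains unmatched, apply the inhibitor only to the lumen before cutting rings. Last week's data cannot establish whether acetylcholine relaxation changed.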